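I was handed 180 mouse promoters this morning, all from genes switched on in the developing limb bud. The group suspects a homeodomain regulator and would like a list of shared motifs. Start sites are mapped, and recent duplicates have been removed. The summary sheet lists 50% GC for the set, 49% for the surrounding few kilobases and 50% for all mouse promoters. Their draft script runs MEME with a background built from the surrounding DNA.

Does that background need changing? Homeodomain sites are short and AT-rich, and they can drop out of a search when the promoters and their surroundings are unusually AT-rich too. The model then expects so many chance matches that a modest real excess cannot stand out among all possible motifs. With a set like that, I would add a search against all the species' promoters, merge the candidates and deal with composition afterwards.

But these promoters are at 50% GC, and both possible backgrounds are within a point of that. There is no AT bias here for the local model to absorb. A genome-wide model would give an AT-rich site nearly the same probability, so a second search would largely repeat the first.

I'll keep the script and its single background. I'll start with the 200 bases upstream of each start site and then extend to 500, bearing in mind that longer windows can dilute a signal. Then I'll compare the hits with known binding matrices, look at their positions and conservation as I normally would, and send the group the list.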